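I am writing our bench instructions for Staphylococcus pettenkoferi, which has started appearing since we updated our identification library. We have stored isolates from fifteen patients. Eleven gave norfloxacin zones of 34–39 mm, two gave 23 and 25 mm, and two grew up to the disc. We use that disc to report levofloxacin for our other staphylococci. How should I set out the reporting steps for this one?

Norfloxacin zones in S. pettenkoferi are naturally wide, about 36 mm, so an isolate can acquire levofloxacin resistance and still show 22–25 mm. The genus cutoff of 17 mm would let it through. Your 23 and 25 mm isolates need direct testing, and your instructions should read as follows.

1. For zones of 17–29 mm, withhold levofloxacin and determine its minimum inhibitory concentration (MIC).
2. At 30 mm or more, infer "susceptible, increased exposure" (I), but consider an MIC for blood or bone infections.
3. Below 17 mm, test levofloxacin if it is wanted, because resistance sometimes affects norfloxacin only.
4. Apply EUCAST version 15: MICs above 0.001 up to 1 mg/L are I, and higher values are resistant. Without a required MIC, enter "not determined" with the reason.
5. Recheck conflicts by another method, and give confirmed resistance priority.

Label 30 mm as provisional, since few data support it. To assess it, obtain MICs on all fifteen isolates and graph them against diameter. As more accumulate, move the boundary towards the bottom of the large-zone group.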